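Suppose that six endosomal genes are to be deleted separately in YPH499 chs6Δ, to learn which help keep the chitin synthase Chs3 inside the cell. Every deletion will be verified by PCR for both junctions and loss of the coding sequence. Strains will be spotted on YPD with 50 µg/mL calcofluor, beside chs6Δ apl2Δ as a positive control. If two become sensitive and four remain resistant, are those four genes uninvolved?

Failed deletions are the natural worry, but the PCR checks dispose of that.

The real difficulty is that one test condition, vouched for by a strong responder, is judging subjects that may respond less. Anything below its threshold looks unaffected. Proteasome assays have this problem: an inhibitor dose set on a sensitive subtype leaves another partly active, possibly because of a neighbouring subunit, and so its contribution is underestimated.

Here the sensitive reference is chs6Δ apl2Δ, whose chitin is strongly restored. A modestly restored strain can grow on this plate just like chs6Δ. The four resistant strains may therefore include partial suppressors, and calling their genes uninvolved would shorten the list falsely.

Retest on another medium rather than doubling the dye, since YPD with 100 µg/mL can inhibit trafficking mutants whose chitin is unchanged. Prepare synthetic complete agar in 900 mL, sterilise and cool it, then add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, and calcofluor to 50 µg/mL. The buffer prevents precipitation, and the medium probably helps by raising chitin production. Include chs6Δ apl6Δ, which should be partly inhibited, and chs6Δ apl1Δ, which should be spared. Keep every strain showing reproducible, dye-dependent inhibition, and measure its chitin before claiming restoration.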